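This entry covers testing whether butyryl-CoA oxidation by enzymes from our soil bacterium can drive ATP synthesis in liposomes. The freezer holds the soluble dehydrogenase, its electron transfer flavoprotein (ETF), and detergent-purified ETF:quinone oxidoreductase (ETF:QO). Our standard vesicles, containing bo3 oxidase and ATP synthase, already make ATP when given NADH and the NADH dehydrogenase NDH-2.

Make new vesicles, incorporating ETF:QO before detergent removal. Added afterwards, it transfers electrons but can impair ATP synthesis from about 0.5 µM, probably through proton leak. NDH-2 working at 1 µM does not predict otherwise.

1. Prepare 100 nm DOPC/DOPG/DOPE/cardiolipin liposomes (60:20:10:10 by weight) in 10 mM HEPES pH 7.8 and 50 mM KCl. Include 15 nmol ubiquinone-10 per mg lipid to carry electrons.
2. Bring 400 µL at 10 mg/mL to 0.5% sodium cholate. Leave on ice for 10 minutes to loosen the bilayer.
3. Add 200 µg ATP synthase, 35 µg bo3 oxidase, then 120 µg ETF:QO. Incubate in 500 µL for 15 minutes at 4 °C to allow incorporation.
4. Desalt cold so the membranes seal. Pellet at 100,000 × g for one hour and resuspend in 200 µL.
5. Compare NADH-driven ATP output against vesicles lacking ETF:QO, because oxygen uptake cannot demonstrate coupling.
6. Assay with ADP, phosphate, magnesium, about 4 µM each of ETF and dehydrogenase, and 5 mM butyryl-CoA. Count only gramicidin-sensitive ATP, since the remainder needs no gradient.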